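Dear colleague,

Staining the colon wall for bacterial material is meant to reveal a leaking gut. It works in rhesus macaques, but healthy African green monkeys stain like some sick macaques despite an intact lining, possibly because their immune cells retain the material. Each species needs its own baseline.

Attention researchers have a related difficulty. They measure learning by the time saved when a distraction turns up in a familiar spot, but people who are more distractible have more to save. In both cases, something the subject brings along gets counted as the thing under test. That brings me to your project.

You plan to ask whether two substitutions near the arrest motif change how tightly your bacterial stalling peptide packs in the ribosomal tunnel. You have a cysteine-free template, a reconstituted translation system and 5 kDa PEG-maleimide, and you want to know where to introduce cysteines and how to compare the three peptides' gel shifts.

You too will be comparing subjects that needn't share a scale, and a common threshold would confuse their starting levels with your effect. Your constructs are the monkey species, and their baseline is the labelling of a cysteine outside the tunnel. For one bacterial arrest peptide, SecM, it is roughly 40–50% in the compact wild type but 25% in extended variants. Nobody has established why. Equate weak labelling with burial, and you could call a loosened chain tighter.

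Instead, read compaction from where each peptide drops below its own plateau. Put single cysteines 20, 25, 30, 35, 40 and 45 residues from the P site, and label with 1 mM reagent for two hours on ice. Divide each shifted fraction by that peptide's plateau and note where it crosses one half. Run an extended reference alongside the wild type, and call a mutant more compact only if its protection reaches further along the chain.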